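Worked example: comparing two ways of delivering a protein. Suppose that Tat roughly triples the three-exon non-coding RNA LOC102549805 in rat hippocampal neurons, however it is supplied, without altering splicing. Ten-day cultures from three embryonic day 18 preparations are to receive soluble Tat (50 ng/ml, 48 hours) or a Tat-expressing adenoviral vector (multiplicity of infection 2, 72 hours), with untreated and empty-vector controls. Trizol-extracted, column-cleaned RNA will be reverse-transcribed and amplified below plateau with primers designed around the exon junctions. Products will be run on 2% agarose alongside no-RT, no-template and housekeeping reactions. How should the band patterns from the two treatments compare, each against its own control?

Let's start in the neurons and follow the RNA to the gel. Soluble Tat can oxidise or stick to plastic, and a vector at a multiplicity of 2 will miss some cells, but we have been given a roughly threefold rise by either route, so delivery is already accounted for. The different exposure times and any effect of the vector itself are handled by comparing soluble Tat with untreated cells and the Tat vector with empty vector, harvested at matching times.

Now we extract. Trizol lyses nuclei as well as cytoplasm, so a nuclear non-coding RNA comes along too. The column may lose very short RNAs, but a spliced long transcript should be retained. Reverse transcription copies only a fraction, yet that fraction should be similar across samples because the transcript's structure is unchanged. Could leftover DNA contribute? Vector DNA does not carry our target, genomic DNA should give a longer product or none with these primers, and the no-RT lanes would expose it.

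At the PCR step, we might worry that the primers copy an unrelated sequence that passes for the target or a splice variant. To mislead us about the increase, that product would have to be about the predicted size and abundant enough to rival the real one. To mimic a splicing difference, it would have to change with treatment. Both are possible but unlikely with junction-based primers, and sequencing the band would settle its identity. Primer dimers would run low and usually appear in the no-template lane. Because we stop below plateau, more starting RNA still gives more product.

So we expect the same pattern from both treatments: bands at the same predicted spliced sizes as in the controls, roughly three times as intense relative to the housekeeping band, with no Tat-specific bands gained or lost. The no-RT and no-template lanes should lack the product. The gel will show the rise only approximately.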